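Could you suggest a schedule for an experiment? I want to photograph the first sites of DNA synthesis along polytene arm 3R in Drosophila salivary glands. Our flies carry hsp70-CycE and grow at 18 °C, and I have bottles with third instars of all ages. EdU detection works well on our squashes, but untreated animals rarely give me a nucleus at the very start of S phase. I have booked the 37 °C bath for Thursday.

Reset the bath to 35 °C. A 37 °C shock induces replication, but entry is late and scattered, probably because cells recover unevenly from a transcription block. By the time every nucleus labels, many have passed the stage you want. The milder pulse brings them in within roughly 20 minutes of one another.

1. Pick larvae close to pupation, since younger ones have natural S phases that obscure the induced round.
2. Heat them for 30 minutes in a moist, ventilated tube, confined below the waterline.
3. Return them to room temperature, and dissect 70 minutes later for the first entrants or 90 minutes later for essentially complete labeling.
4. Give the glands 7–10 minutes in 4 µM EdU in PBS, then fix immediately.

Photograph faintly labeled nuclei with a few dozen bright sites in puffs and other open regions, and no signal in compact bands.

The temperature choice rests on qualitative evidence, and stocks may differ in timing. Use Thursday to sample every ten minutes from 60 to 100, with unheated larvae of the same stage. Keep the earliest time giving nearly all early patterns.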